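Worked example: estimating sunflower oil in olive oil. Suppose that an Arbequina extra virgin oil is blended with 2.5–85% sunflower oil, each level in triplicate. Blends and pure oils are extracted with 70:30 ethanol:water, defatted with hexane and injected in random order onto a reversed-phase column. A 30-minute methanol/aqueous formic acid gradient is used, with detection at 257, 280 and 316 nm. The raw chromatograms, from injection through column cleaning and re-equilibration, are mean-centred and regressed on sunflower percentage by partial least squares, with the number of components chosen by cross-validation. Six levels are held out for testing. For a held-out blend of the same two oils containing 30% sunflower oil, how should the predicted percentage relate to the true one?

Aqueous ethanol extraction with ultraviolet detection is essentially a method for the polar phenolics of virgin olive oil. It relies on those compounds being abundant and recovered in proportion to their concentration. Arbequina is relatively modest in phenolics but still gives ample peaks, whereas refined sunflower oil contributes little. Both oils are mostly triglyceride, so blending should barely alter extraction. Each chromatogram should therefore approximate a weighted sum of the two pure profiles, which suits partial least squares. At 30% sunflower oil, the olive peaks should be about 70% of their original size.

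The dead volume, cleaning and re-equilibration regions could add irrelevant signal. However, mean-centring removes whatever is constant between runs, and the regression favours variables that covary with composition. Random injection order makes it unlikely that baseline drift will track sunflower content. To spoil the estimate, erratic signal in these regions would have to rival the systematic change across many phenolic peaks over a 2.5–85% range. That is unlikely with defatted extracts and a stable instrument, so trimming should offer only a small gain.

Retention shifts also matter in principle, because raw chromatograms are compared point by point. Shifts approaching a peak width would be damaging, but those within a well-equilibrated sequence are usually smaller and can be partly absorbed by an additional component.

The held-out blend uses the same two oils and lies well inside the calibration range, so its prediction should be close to 30%, roughly within a few percentage points, with no substantial bias expected. Because the model mainly measures dilution of this particular olive oil, that agreement would not establish accuracy for other olive oils or identify an unknown adulterant as sunflower oil.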